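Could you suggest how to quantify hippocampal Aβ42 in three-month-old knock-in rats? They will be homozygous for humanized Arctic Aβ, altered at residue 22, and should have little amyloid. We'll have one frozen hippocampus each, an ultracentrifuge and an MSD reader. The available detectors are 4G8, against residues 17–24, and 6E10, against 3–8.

One candidate would have to recognize a site that has changed. Knowing where a change sits doesn't say how much binding survives, or how signal will compare with background in tissue. Rejecting 4G8 over residue 22 could therefore leave scarce samples needlessly unmeasurable.

Indeed, one laboratory rates the 4G8 kit as more sensitive than 6E10 in young homozygous Arctic mouse brain, for reasons unknown. Rats may differ, so try both.

Homogenize spare tissue in Tris-buffered saline, spin at 100,000 g for an hour, and extract the pellet in 5 M guanidine for three hours. Give both kits the same pools, titrating from neat soluble extract and 1:20 guanidine extract. At 1:20, the standards need 250 mM guanidine. Choose whichever stays quantifiable furthest down the series with sound linearity and spike recovery, and use Arctic Aβ42 standards if you need true amounts.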